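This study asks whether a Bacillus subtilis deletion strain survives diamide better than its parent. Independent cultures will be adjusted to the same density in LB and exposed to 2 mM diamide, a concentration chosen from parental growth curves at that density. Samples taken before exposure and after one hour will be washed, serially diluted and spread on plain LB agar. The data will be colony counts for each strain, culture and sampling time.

These counts arise when cells that remain viable after liquid exposure go on to form colonies on recovery plates. Had those plates contained diamide, they would need their own calibration, starting near a tenth of the broth dose. Scattered cells can fail at concentrations that only delay a culture, probably because diffusion replaces the diamide they consume. In this design, exposure ends at the wash and the agar is plain LB. The broth-derived dose is therefore appropriate, and standard viable-count analysis will be used.

For each sample, CFU/mL will equal colonies multiplied by the dilution factor and divided by the millilitres plated. Survival will be the one-hour value divided by the same culture's starting value. Duplicate plates will be averaged, with independent cultures serving as replicates. Samples without colonies will be reported as below the detection limit.

We will compare log10 survival between strains and report the difference with a 95% confidence interval. Conclusions will concern net recovery after this diamide exposure and will not extend to other oxidants.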